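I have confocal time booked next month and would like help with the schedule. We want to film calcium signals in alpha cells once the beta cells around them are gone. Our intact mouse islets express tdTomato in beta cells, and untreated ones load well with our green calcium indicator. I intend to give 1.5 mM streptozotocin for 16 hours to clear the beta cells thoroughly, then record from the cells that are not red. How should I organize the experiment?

Spend your first session choosing the dose. Streptozotocin enters beta cells through GLUT2, but that protects their neighbors only within a narrow range. Expect selective loss near 1 mM and almost complete death at 1.5 mM. Dying beta cells also lose tdTomato, so your nonred cells could simply be dead cells of either type.

1. Rest the islets for 24–48 hours, then give vehicle or 0.5, 1.0 or 1.5 mM freshly dissolved drug for 16 hours.
2. Image them for disintegration. Then disperse them and add back the supernatant, which holds shed dead cells.
3. Add nuclear and bright viability stains, and count living red, living nonred and dead cells under the microscope.
4. Divide each type's living percentage of all cells, dead included, by its vehicle value. Check that total recovery is similar.
5. Record from parallel islets at a dose where beta-cell survival falls and non-beta survival stays near one, even if some beta cells remain. If both fall, lower the dose.

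These doses rest on limited evidence, so let your own titration decide.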